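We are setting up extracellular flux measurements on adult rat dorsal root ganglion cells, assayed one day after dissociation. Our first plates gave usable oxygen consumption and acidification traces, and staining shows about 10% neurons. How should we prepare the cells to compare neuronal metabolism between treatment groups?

Try the mixed culture before purifying, which risks losing large neurons. Despite their numbers, non-neuronal cells can contribute little even to acidification. Evidence is limited, so verify this.

Shortly after plating on uncoated plastic, wash the loosely attached neurons from sister wells. Assay everything together the next day, then stain to confirm that plentiful non-neuronal cells remained. For each readout, their share is the background-corrected washed/mixed rate ratio multiplied by the mixed/washed ratio of non-neuronal counts. Skip purification if that share, at baseline and under stimulation, cannot explain your effect.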